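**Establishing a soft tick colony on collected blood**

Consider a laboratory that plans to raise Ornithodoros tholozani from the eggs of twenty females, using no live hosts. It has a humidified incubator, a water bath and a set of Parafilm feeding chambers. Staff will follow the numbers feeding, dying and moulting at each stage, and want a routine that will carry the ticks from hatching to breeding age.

Give the larvae their meal by immersing them overnight at 35°C, five to a 1.5 mL conical tube containing 100 µL of heparinized bovine blood. Putting every stage in the chambers seems simpler, but practical experience is that the larvae feed poorly through film, and the colony may get no further. Immersed larvae engorge and go on to moult, with fewer than one in ten dying on average. The technique sustains successive generations from one source population, although its superiority to membranes is unproven.

Use larvae aged 14–32 days, held in darkness at 25°C and 80% relative humidity. The blood should be a week old at most and negative for *Borrelia* by PCR. In the morning, remove it, give three washes of phosphate-buffered saline, and dry the larvae on tissue. Engorged individuals go back to the incubator in separate ventilated tubes, while unfed ones get another opportunity in a week. Judge output by moults per larva exposed.

From the first nymphal stage onward, use the chambers for an hour at 37°C, with film coated in dog-hair lipids and needle-perforated for the youngest nymphs.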